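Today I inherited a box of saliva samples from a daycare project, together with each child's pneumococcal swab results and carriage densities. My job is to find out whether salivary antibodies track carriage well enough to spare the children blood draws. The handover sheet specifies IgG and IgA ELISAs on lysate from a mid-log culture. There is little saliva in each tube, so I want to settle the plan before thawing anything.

What were these antibodies raised against? Carried pneumococci grow in aggregates and biofilms, with a protein mix unlike that of mid-log cells. If I use only broth lysate and see nothing, I could blame saliva for a failure of my coating. I need biofilm lysate alongside it.

That will help only if my strain forms good biofilms. I will stain washed, dried 24-hour cultures with 0.1% crystal violet, rinse, dissolve the dye in acidified ethanol, and read at 595 nm. Weak staining means bringing in a stronger former.

Next I will seed a 100 mm polystyrene dish at 1:100 in Todd-Hewitt broth with 0.5% yeast extract and leave it still for 24 hours at 37°C in 5% CO₂. After removing the medium and washing gently twice with PBS, I can collect the layer in 1 mL PBS and pellet it. I will harvest the companion broth culture at an optical density of 0.3–0.5.

Both pellets go into Tris-buffered saline with 1% Triton X-100, supplemented with deoxycholate and SDS, at 37°C until clear. Once BCA and a stained gel confirm matching loads, I will coat at 2 µg/mL in PBS overnight at 4°C, with equally low detergent.

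Serum is titrated around 1:1,000, but saliva holds much less antibody, so I need a pilot series starting far more concentrated. Every sample then goes on both coatings. Swab-negative children may have carried earlier, so I also need a known nonreactive control. An unencapsulated derivative will help me assess capsule binding.

I will record both signals, divide biofilm by broth after subtracting background, flag denominators near zero, and compare the readings with carriage density.

The evidence is thin even for serum IgG and weaker for IgA. I cannot assume a gain in saliva, but the paired wells will let me measure it.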